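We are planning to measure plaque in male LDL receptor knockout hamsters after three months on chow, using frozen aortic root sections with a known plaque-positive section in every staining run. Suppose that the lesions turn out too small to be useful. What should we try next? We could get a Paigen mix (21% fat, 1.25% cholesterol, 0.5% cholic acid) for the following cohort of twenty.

Many people would first blame the stain, but your positive section will tell you whether that works. I would look harder at escalating the input in an animal whose means of clearing it is disabled. Once removal is saturated, more input may bring sudden illness well before it brings more of the slow disease you want. Your hamsters take up LDL poorly, so that mix might turn twenty animals with small lesions into twenty early casualties.

The reason to suspect this comes from ApoE knockout rats. The same recipe can kill all of them within two weeks, probably through lipid overload and pulmonary edema, despite months of tolerance in wild types. Even in rats the reports conflict, and only a test will tell you about your hamsters.

Try longer on chow, or a much milder, cholate-free diet in just a few knockouts for at least four weeks. Don't rely on phasing it in for protection. Observe breathing and activity twice a day, euthanize any animal in respiratory distress, and measure lipids at baseline, about day five and weekly. Examine casualties promptly, using Oil Red O on frozen lung because paraffin processing removes fat. Drop the diet if you see edema, emboli or a continuing steep rise in lipids.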